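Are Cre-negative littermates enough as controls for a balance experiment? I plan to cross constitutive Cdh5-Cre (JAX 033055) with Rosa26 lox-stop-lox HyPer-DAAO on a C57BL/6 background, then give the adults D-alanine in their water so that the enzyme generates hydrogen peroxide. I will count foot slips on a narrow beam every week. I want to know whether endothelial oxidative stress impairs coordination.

This cross expresses the transgene in nearly all lumbar dorsal root ganglion (DRG) and nodose neurons as well as endothelium. Activating the enzyme damages sensory ganglia and causes ataxia, so foot slips could be neuronal. Cre-negative littermates cannot separate the two sources.

Repeat with the same allele and Tie2-Cre (JAX 008863), which gives no detectable DRG neuron expression. Confirm vascular enzyme activity in both crosses and dose them identically. Slipping confined to Cdh5-Cre implicates neurons, though vessels may contribute. Argue for an endothelial origin only if both crosses lose coordination.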